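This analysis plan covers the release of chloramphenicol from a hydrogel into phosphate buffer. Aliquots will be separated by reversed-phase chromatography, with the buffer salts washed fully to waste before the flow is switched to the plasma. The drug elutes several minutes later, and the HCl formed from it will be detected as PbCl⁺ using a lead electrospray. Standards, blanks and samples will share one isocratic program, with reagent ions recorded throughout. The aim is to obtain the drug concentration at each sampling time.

Quantification will use external calibration, with routine normalization to the reagent ions to allow for instrument drift.

That choice would be unsuitable if phosphate entered the plasma together with the drug. The resulting phosphoric acid would convert lead reagent ions to PbH₂PO₄⁺, which is thought to remain reactive toward HCl. Reagent loss would then exceed chlorine signal loss, and the ratio would read high. In this design, phosphate goes to waste before detection begins. The drug therefore meets the same reagent population in samples and standards, and no phosphate correction is needed.

The analysis will proceed in four steps.

1. We will integrate the PbCl⁺ peak above its local baseline.
2. We will divide that area by the summed reagent intensity, including hydrates, measured just before the peak.
3. We will regress the standards' normalized areas on concentration and calculate each aliquot from the fit, allowing for dilution.
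4. We will accept a batch when its blanks and bracketing standards meet the laboratory's ordinary criteria.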